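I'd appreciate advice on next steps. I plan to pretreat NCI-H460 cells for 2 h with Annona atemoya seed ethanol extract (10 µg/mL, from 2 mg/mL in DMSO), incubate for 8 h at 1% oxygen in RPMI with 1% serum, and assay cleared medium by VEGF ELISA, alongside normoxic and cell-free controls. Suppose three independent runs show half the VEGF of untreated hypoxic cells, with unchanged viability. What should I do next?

Hypoxia stabilizes HIF-1α, which drives VEGF transcription and hence secretion. Your 200-fold dilution also delivers 0.5% DMSO, which the untreated cells lack. Tumour lines generally tolerate that amount for ten hours, and although it might shift VEGF slightly, it is very unlikely to halve it. With viability unchanged, the reasonable reading is that the extract lowers hypoxic VEGF output.

Next, run a dose series, perhaps 0.1–10 µg/mL, holding DMSO constant in every well, including the zero dose. Measure VEGF mRNA and HIF-1α protein alongside secreted VEGF. If all three fall, pursue the HIF pathway. If only secreted VEGF falls, look at its translation or release.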